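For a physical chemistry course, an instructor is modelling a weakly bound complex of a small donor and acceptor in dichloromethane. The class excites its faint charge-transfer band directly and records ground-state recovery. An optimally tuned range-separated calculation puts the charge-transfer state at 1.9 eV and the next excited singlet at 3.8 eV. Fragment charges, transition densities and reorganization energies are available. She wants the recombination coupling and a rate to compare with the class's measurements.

Most people would first try two-state fragment charge difference, and that is the right choice here.

It becomes unreliable when charge-transfer states lie within a few tenths of an electronvolt of local excitations. Mixing then corrupts the off-diagonal charge element, and a large gap to the ground state magnifies the error. Recombination couplings can be exaggerated 30- to 100-fold even for fairly pure states, while separation couplings vary by up to about threefold either way. In this complex, however, the nearest excited neighbour is 1.9 eV away, so two states should suffice.

The formula follows from how those states form. A neutral configuration and an ion-pair configuration, coupled by V, mix through an angle θ to produce states separated by ΔE. Diagonalizing their Hamiltonian gives |V| = |ΔE sin 2θ|/2.

The donor-minus-acceptor charge matrix Δq is diagonal for the unmixed configurations. The same rotation therefore gives |tan 2θ| = 2|Δq₁₂|/|Δq₁₁ − Δq₂₂|. Eliminating θ leaves

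|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

The instructor can proceed in four steps.

1. She takes Δq₁₁ and Δq₂₂ from the two state densities and Δq₁₂ from their transition density.
2. She inserts them into the formula with the vertical gap of 1.9 eV.
3. She obtains the driving force from relaxed geometries with state-specific solvation.
4. She combines V, the driving force, the reorganization energies and an effective vibrational frequency in the Marcus–Levich–Jortner expression, confirming that the coupling is weak and the states are localized. If recombination is the only decay channel, the lifetime is the reciprocal of that rate.

Evidence on when extra states matter is mixed across laboratories, so the class should check the prediction against its recovery trace. If they disagree, the driving force and reorganization energies deserve the first look, because inverted-region rates are very sensitive to both.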